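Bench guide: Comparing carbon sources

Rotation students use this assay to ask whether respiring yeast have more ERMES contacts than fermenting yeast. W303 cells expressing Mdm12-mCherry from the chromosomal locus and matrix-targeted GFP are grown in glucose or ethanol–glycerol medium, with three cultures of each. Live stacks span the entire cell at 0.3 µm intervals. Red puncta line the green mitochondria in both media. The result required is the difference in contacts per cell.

1. Read the genotype, because the tagged subunit determines how puncta can be interpreted. C-terminal fusions of the ER protein Mmm1 give foci without mitochondria or detectable partners in something like 25% of cells, even when growth seems fine. This strain reports Mdm12 alongside a mitochondrial marker, so that concern does not apply and routine counting is appropriate.
2. Outline cells that lie wholly within the stack, because a clipped cell gives a low count. Treat buds the same way in both media.
3. Detect red puncta in three dimensions with one consistent procedure. This avoids merging puncta at different depths or counting one twice in neighbouring slices.
4. Count the puncta along the mitochondria as ERMES sites, including those at a tubule's edge, since the complex lies outside the matrix. There is no need to build another reporter strain.
5. Calculate a mean for each culture and compare the media, because cultures are the independent replicates. Expect roughly five or six per cell in glucose and around nine in ethanol–glycerol, treating these as approximate guides.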